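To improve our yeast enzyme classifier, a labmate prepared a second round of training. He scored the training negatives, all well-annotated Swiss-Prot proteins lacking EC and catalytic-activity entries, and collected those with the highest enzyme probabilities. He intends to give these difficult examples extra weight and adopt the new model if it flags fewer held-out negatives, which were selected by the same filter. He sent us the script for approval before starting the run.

Grade the negatives from their remaining annotations before giving any of them extra weight. Missing EC and reaction entries do not rule out catalysis, however well curated the record, and selecting high scorers tends to concentrate the overlooked enzymes. His script could teach the model to reject real enzymes, and the similarly labeled test set would reward that damage.

The grading should cover all training and held-out negatives, without reference to scores. Once inhibitors, pseudoenzymes and noncatalytic subunits have been screened, an explicit catalytic Gene Ontology term or newly added reaction marks an enzyme. A suggestive name or family marks a likely enzyme. A documented noncatalytic function with nothing suggesting catalysis marks a nonenzyme, and anything sparse or contradictory stays uncertain.

Only supported nonenzymes should be upweighted. He should then compare both models' mean probabilities and flagged fractions within each held-out grade. Fewer calls on supported nonenzymes, checked with and without the uncertain proteins, would indicate progress if recall holds. A drop confined to the enzyme grades would suggest that the model has become worse.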